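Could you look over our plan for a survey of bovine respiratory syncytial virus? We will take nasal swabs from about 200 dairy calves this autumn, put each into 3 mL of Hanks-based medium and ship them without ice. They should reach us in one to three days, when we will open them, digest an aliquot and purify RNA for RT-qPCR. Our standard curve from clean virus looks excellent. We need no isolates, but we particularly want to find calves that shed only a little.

What stands out is that nasal secretions will spend up to three days with your target while nothing restrains their RNases. A clean standard cannot reveal that loss, and digestion on arrival cannot reverse it.

Move the digestion into the collection tube. Before dispatch, fill each with 980 µL of nuclease-free water and 20 µL of 20 mg/mL proteinase K. This keeps for roughly two weeks at room temperature without buffer or additives. Drop the Hanks medium, which can allow RNA loss even with enzyme present.

Swab directly into these tubes and process them within three days. With the caps still on, incubate for 30 minutes at 37°C and 30 minutes at 75°C, then purify the RNA. Handle samples as infectious until you have validated inactivation.

Support for this approach is thin and comes from SARS-CoV-2, so test it first. Spike intact virus at two levels, one barely detectable, into fresh and aged tubes, with and without pooled calf nasal fluid. Extract after zero, one and three days at your worst shipping temperature, alongside a commercial stabilizer reference. Then confirm with paired calf swabs.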